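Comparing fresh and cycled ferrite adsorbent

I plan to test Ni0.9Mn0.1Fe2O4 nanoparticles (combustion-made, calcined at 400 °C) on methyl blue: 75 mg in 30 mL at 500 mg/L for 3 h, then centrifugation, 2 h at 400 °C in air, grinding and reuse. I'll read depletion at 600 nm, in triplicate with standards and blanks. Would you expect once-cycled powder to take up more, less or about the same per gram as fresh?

Each run supplies 15 mg of dye to 75 mg of ferrite, so uptake cannot exceed 200 mg/g. A rough surface area of 50 to 100 m²/g, at 1 to 2 nm² per molecule, would hold about 30 to 130 mg/g as a monolayer. The powder should therefore be substantially loaded, and lost sites should be noticeable unless aggregation or precipitation removes nearly all the dye.

The first concern is that dye survives heating. Burning even the full 15 mg requires only about 30 mg of oxygen, or roughly 0.1 L of air, which a furnace readily supplies. A thin organic coating on a catalytically active ferrite should largely oxidise within two hours at 400 °C. A little char may remain, but retaining much of the original load is unlikely in a shallow, uncovered bed.

The dye's sodium and sulfur do not burn away so readily. Uptake of 100 mg/g corresponds to about 9 µmol of dye, leaving at most roughly 1.3 mg of sodium sulfate plus some surface sulfate. This could compete for sites, but the soluble portion would give under 1 mM in the next bath, against 0.6 mM of a large dye with several anchoring groups. A modest loss is plausible after one cycle, with accumulation mattering more later.

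Sintering should contribute less. The powder has already been calcined at 400 °C, grain growth slows with time at a given temperature, and grinding breaks up loose agglomerates.

Once-cycled powder should therefore take up about the same amount per gram, probably slightly less, with a rough loss of a few percent to 15%. Reweigh the recovered powder and keep the dose at 2.5 g/L. Read diluted supernatants at a common pH, since methyl blue fades in alkali. If both powders remove nearly all the dye, raise its concentration before concluding that their capacities match.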